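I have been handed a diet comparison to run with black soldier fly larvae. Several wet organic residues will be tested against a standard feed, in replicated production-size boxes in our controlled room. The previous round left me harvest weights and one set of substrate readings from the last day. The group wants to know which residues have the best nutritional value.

Most people would start with an analysis of variance on harvest weight, trusting the thermostat to keep temperature equal. But my larvae live inside decomposing feed, which makes its own heat. One residue could spike early and another late, putting them upwards of 20 °C apart before they converge. Those last-day readings therefore leave both heat and nutrition open.

What I need most is a probe in the middle of every box, read at least daily from the moment I fill it. On each visit I'll also take pH, weigh a sample, and check the edges, since larvae may retreat there. I'll count survivors at the end.

Then I'll overlay growth and temperature to see whether slowdowns follow peaks. I'll tally time above several thresholds, because lethal air temperatures aren't core limits.

Similar curves would ease my concern. With different curves, I can only claim an effect of each residue plus the conditions it created. How much weight heat costs is not established. To find out, I'd need cooled and uncooled boxes of every diet, with ration, moisture and density fixed, and I'd look for the gap to narrow once the cooled curves agreed.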